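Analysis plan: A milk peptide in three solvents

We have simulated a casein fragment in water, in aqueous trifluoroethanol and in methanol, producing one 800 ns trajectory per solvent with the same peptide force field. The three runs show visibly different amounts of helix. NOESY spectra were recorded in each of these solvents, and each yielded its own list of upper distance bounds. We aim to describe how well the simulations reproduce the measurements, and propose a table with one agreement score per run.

A hasty decision to merge these trajectories would yield a score for a mixture that was never in any NMR tube. Merging is needed when replicates of one condition sample different parts of the same ensemble, because scoring them apart then overstates violations. Our runs represent different solvents, each with its own measurements. We will therefore score them individually, as proposed.

1. Each trajectory will be paired with the bounds from its solvent, after the same equilibration period is discarded.
2. Because the windows greatly exceed the peptide's tumbling time, distances will be calculated as R = [mean(r^−6)]^(−1/6) over frames.
3. Pseudoatom corrections will be made once. Each table entry will be Σ max(0, R − bound)/N, where N counts all restraints for that solvent.
4. Large violations concentrated on a residue will be checked against the spectra, and any reassignment will be reported beside the initial result.

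The table will describe these three trajectories. With one run per solvent, it will establish neither convergence nor the force field's accuracy for other peptides.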